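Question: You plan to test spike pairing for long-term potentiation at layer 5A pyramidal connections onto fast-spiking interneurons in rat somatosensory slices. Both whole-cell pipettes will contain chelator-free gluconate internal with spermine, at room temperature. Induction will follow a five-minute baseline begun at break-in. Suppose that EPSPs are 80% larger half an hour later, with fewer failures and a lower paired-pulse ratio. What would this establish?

Model answer: Postsynaptic polyamine washout is the familiar suspect, but spermine is supplied. Still, time since induction is also time spent attached to an invasive instrument, and a living system's response to being measured can pass for an experimental effect. In mouse dentate neurons, a calcium indicator can gradually raise excitability, which could be mistaken for learning.

Here, the pipette's effect could be mistaken for potentiation. Presynaptic dialysis alone nearly doubles these EPSPs over 20–30 minutes and reduces failures and paired-pulse ratio, apparently by increasing release. The result would not establish that pairing did anything.

Record for 50 minutes without induction at this same connection, because layer 2/3 controls would stay misleadingly flat. Identify the drifting partner by replacing each separately, expecting only a new pyramidal cell to renew the rise. Test pairing after 30 minutes of presynaptic dialysis and a further 50–100 steady baseline sweeps.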